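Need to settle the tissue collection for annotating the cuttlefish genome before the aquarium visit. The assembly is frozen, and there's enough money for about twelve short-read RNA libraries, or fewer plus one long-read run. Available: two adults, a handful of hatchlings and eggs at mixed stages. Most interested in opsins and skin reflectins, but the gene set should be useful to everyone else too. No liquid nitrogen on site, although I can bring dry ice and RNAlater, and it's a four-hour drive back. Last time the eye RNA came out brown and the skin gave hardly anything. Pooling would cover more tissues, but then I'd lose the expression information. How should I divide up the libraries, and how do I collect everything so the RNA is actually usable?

I'd buy the long-read run plus about eight stranded poly(A) libraries at 40 million pairs each, because full-length transcripts help separate similar reflectins.

- Use four for retina and dorsal skin from each adult.
- Use one for brain and optic lobe, and one for pooled gill, gut, heart, gonad and suckers.
- Use one for hatchlings and one for mixed embryos.

Extract everything separately, pool equal RNA amounts, and barcode retina, skin and a mixture of the rest for Iso-Seq. You'll keep descriptive expression for your priority tissues, and spare RNA for replication later.

After approved euthanasia, dissect one animal at a time, taking retina and skin first and digestive gland last. Avoid the ink sac, discard lenses, and remove egg capsules and yolk. Freeze small pieces in tubes prechilled in dry ice, with backups under 5 mm thick in ten volumes of RNAlater. Four hours is fine for both. Refrigerate the backups overnight, then freeze them.

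The brown was probably ommochrome pigment, which can inhibit enzymes. Use TRIzol, spin out debris before adding chloroform, and follow with a column, adding an inhibitor removal column if colour persists. Poor skin yield usually means incomplete disruption, so pulverise it frozen, falling back on a fibrous tissue kit with proteinase K. Trial both extractions on spare pieces before committing the rest.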